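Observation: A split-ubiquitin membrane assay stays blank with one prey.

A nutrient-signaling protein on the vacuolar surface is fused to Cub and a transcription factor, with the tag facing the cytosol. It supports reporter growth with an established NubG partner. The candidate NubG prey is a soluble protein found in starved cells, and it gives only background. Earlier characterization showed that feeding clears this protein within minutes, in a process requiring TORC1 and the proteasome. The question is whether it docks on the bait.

Explanation: This format still needs prey to survive in growing cells. Nutrients in the agar promote its removal, leaving little to reassemble ubiquitin with the bait. Rapamycin is an awkward fix, since 200 ng/mL halts growth and lower doses may fail to stop the loss.

Correction: Target the proteasome directly. Reporter release depends on deubiquitinating enzymes, so it can still occur.

Cool each dropout agar to about 55°C. To one liter, add 5 mL of 15 mM MG-132 in DMSO and 0.3 mL of 10% SDS, for 75 µM inhibitor, 0.5% DMSO and 0.003% SDS. Uptake is poor without the detergent. Make companion plates with just solvent and SDS.

Spot tenfold dilutions beside positive and negative control preys, and allow three days at 30°C. Look for growth above the negative control on separate histidine and adenine selections, with equal growth on −Leu/−Trp.

Checks: Support for this formulation is slim, so use an immunoblot to see that your prey accumulates before believing a blank plate. Confirm positives by another binding method, because MG-132 spares many proteins.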